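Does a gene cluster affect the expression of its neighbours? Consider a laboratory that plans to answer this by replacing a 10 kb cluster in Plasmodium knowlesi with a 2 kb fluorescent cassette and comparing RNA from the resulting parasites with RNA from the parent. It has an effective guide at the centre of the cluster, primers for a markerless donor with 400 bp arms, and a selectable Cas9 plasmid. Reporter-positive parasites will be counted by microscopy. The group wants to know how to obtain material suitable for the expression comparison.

The customary plan for so large a deletion is to add a second guide or prepare to screen hundreds of clones, but it borrows an assumption from other organisms that can understate editing here more than tenfold. Plasmodium has no canonical end joining, and a cut parasite that fails to use the donor usually dies. This is the likely reason that the edited share of survivors declines only gradually as the arms move away from the cut.

The more useful change is to the arms. At 5 kb from the cut, 400 bp arms give an erratic yield of very roughly 15%, while 800 bp arms give about half. This determines how easily the group can obtain the several pure clones it needs. Bulk RNA is a poor substitute, because unedited parasites dilute any change in expression.

Retain the central guide, confirming that neither arm is more than 5 kb away, and redesign each arm to be at least 800 bp. Attach the arms to the cassette in successive PCRs with nested primers. The resulting 3.6 kb donor is practical, whereas one above about 6 kb is better built as a plasmid.

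After transfection and selection, expect a wait of two to three weeks for 1% parasitaemia. Only then count the fluorescent proportion, p, since unintegrated donor contributes to early signal. Junction bands and recovery time cannot replace this count.

A 95% chance of one edited clone requires at least ln(0.05)/ln(1 − p) clones. With p near one half, five meet that standard, and twelve will usually supply three or more. Verify both junctions and loss of the cluster in each, then compare their RNA with that of parental parasites at the same developmental stage.

The expected yields come from narrow evidence and should give way to the measured p. A deletion that slows growth will probably be scarcer and may need earlier cloning.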